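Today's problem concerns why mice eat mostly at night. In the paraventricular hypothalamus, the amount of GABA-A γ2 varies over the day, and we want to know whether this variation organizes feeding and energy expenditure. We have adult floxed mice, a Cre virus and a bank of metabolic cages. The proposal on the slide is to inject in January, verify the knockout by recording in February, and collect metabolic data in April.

Think about March. February's cells may look nicely released from inhibition, but between eight and twelve weeks they can be dying. By April you could be studying a lesion, and a lesion here produces a fat mouse with flat rhythms, just as your hypothesis might predict.

So put survival on the calendar. At weeks four, eight and twelve, stain for cleaved caspase-3 and count neurons regardless of reporter expression. Give wild types the same virus to check its toxicity. Run the cages early too, and compare when physiology shifts with when degeneration starts. Do establish this yourselves, because the evidence is mostly qualitative and excitotoxicity is only an inferred cause.

Now, how do we remove the rhythm and keep the cells? We replace the gene. Breed a Rosa26 lox-stop-lox copy of γ2 into the floxed line, so that Cre turns the cycling gene off and a steady one on. Do it in adults, because replacement during development can leave no phenotype. Then require three things: protein that is constant and near normal across four times of day, inhibitory currents that are present and equal by day and night, and neurons still alive in April.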